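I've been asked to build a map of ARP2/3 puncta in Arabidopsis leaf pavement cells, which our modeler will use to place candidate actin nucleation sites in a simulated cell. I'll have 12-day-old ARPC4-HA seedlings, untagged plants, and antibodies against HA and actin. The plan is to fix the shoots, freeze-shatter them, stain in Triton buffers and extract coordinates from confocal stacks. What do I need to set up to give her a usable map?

Most people would start with ordinary aldehyde fixation and put their effort into spot detection. But I should expect ARP2/3 to wash out in the detergent solutions unless I pre-fix with the crosslinker MBS, and her model would then rest on whatever happened to remain. The complex resists 1% Triton in crude microsomes, yet that is no assurance that it survives staining. The loss is known from bench experience and its size isn't established, so I can't correct for it afterward.

I'll make PEM (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9), dissolve MBS in dry DMSO and dilute it just before use. I'll fix at room temperature, without Tris, glycine or thiols.

1. Most importantly, I'll pre-fix tagged and untagged shoots for 20 minutes in PEM with 400 µM MBS and 0.05% Triton.
2. I'll fix for one hour in PEM with 200 µM MBS, 0.05% Triton, 2% fresh formaldehyde and 0.5% glutaraldehyde.
3. After two 10-minute washes in PEM with 0.05% Triton, I'll blot the shoots, freeze them between slides in liquid nitrogen and shatter them between cold blocks.
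4. I'll permeabilize for one hour in PBS (pH 7.4) with 0.1% Triton, shaking gently.
5. I'll wash twice for five minutes in PBS with 0.05% Triton and 50 mM glycine, my buffer from here on.
6. Rat anti-HA (3F10, 1:200) and mouse IgM anti-actin (JLA20, 1:400) go on overnight at 4°C.
7. After three 10-minute washes, Alexa 488 anti-rat (1:200) and rhodamine anti-mouse IgM (1:400) go on for another night at 4°C.
8. I'll wash twice in buffer and once in PBS, for 10 minutes each, and image within two days.

I expect patchy, granular signal, often with bright puncta and labeled nuclei. Uncracked cells stay blank, so I'll take her coordinates only from actin-positive pavement cells, setting the detection threshold against the untagged leaves.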